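Dear student,

Staining for TEX14 is meant to count the bridges between germ cells in fetal mouse ovaries. But bridges acquire this protein gradually, so many young ones go uncounted, and their maturation looks like a rise in connections.

Likewise, an antibody listed against a shared domain of the fly protein Mmp1 misses one splice form, probably because it really binds a variable stretch next door. Each tool recognises less than its reputation promises. Now for your plan.

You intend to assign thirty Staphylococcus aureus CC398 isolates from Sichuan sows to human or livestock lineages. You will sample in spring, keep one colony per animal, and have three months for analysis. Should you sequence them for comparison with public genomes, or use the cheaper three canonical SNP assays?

Here too, one marker set would speak for a varied group, and members lacking it would drop from the count. Your SNPs are the stain, and only the classic Western livestock lineage takes it up. You could blame farm workers for strains long established in pigs.

China has a separate animal-adapted clade, pig MRSA included, that these SNPs call human. Unlike young bridges, it is not on its way to acquiring the marker. So sequence, and put Chinese animal genomes, including methicillin-susceptible ones, in a recombination-masked core-genome tree alongside patient and international references. Assign by supported clade membership. For the regional clade, check for missing immune evasion genes (scn, chp, sak), and look for tet(L) rather than tet(M).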